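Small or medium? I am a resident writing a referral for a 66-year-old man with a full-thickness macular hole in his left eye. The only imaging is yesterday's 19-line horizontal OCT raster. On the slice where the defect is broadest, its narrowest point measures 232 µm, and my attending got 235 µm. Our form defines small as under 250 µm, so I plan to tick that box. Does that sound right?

Best answer: Ticking "small" would probably understate this hole. Its size is defined by the neck in its broadest meridian, which horizontal lines miss about three times out of four. You and your attending share that blind spot because you read the same scan. Adding the usual 45 to 50 µm gives about 280, so write "232 µm on horizontal raster, probably medium." The correction has limited support, and individual eyes differ considerably. To settle it, obtain radial sections centered on the hole and measure the narrowest gap in the broadest one, adding nothing.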